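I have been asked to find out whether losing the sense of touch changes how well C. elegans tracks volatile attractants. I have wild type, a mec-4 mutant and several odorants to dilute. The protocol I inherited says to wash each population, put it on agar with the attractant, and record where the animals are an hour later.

What I need first is an equal start. After washing, mec-4 animals stay in clumps for roughly 15 minutes, and meanwhile the attractant evaporates and spreads. They could look worse at smelling simply because they leave late. Dropping those still at the center won't help, since the ones that did leave also missed the fresh gradient.

So I'll put each strain on a plain plate, remove the liquid and give them all 15 minutes. If a pilot shows lingering clumps, everyone waits longer. Then I'll place 1 µL of odorant opposite 1 µL of solvent. Five minutes later, each spot gets 1 µL of 1 M sodium azide. Putting azide down at the beginning could catch wanderers before there was anything to smell.

I'll hold every plate at 18–22°C for the same time, over 2 hours, and count paralyzed animals in equal areas around the spots. My index will be (odor − control) / (odor + control), with the fraction trapped noted beside it. These timings rest on experience with one allele, so I'll watch how mine behaves.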